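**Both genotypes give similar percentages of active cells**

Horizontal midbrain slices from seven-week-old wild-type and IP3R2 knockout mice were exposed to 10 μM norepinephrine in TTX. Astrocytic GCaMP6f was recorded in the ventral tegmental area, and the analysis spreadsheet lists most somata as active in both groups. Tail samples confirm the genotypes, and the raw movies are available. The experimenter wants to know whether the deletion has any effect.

**Likely cause:** A threshold scores small and large responses alike. Knockout somata in this region can still release stored calcium, producing a plateau roughly one third as high as the large wild-type oscillations.

**First check:** Inspect the wild-type traces for a clear rise following drug arrival. Near-universal activation is possible at this dose, but it is not seen in every lab, and even 40 μM can fail for unexplained reasons. If your wild types are unconvincing, run hippocampal astrocytes as a positive control before interpreting knockouts.

**Fix:**

1. Recalculate (F − F0)/F0 using only pre-drug frames for F0, because a moving baseline can flatten plateaus.
2. Find where whole-field fluorescence passes its baseline mean plus two standard deviations, and take the following minute.
3. Compare each genotype's maximum amplitude and area under the curve, and overlay traces to show shape. Leave out peak frequency, which is unreliable for plateaus.

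**Caution:** The knockout pattern is not widely established. Measure your own knockout-to-wild-type ratio, since absolute amplitudes depend on the rig.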